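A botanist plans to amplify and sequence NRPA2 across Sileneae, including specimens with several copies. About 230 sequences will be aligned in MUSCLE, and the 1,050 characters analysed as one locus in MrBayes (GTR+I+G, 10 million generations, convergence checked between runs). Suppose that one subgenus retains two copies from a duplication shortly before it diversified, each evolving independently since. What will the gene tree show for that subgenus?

A gene tree traces the history of gene copies, so its nodes can represent duplications as well as speciations. Here the duplication came first, and both copies then passed through the same series of species splits. Copy A in one species therefore shares a more recent ancestor with copy A in another species than with copy B in its own genome.

Could recombinant sequences upset this, given that the whole alignment is fitted to one tree? Merging the two groups would require extensive exchange between the copies, and their independent evolution excludes that in the plants. An occasional chimera could still form during PCR, but it would tend to occupy an odd position or lower support locally. A few among about 230 sequences would be unlikely to erase the pattern carried by the intact copies.

The short interval between duplication and diversification means that the branch leading to each copy group may be short, and its support will depend on how many substitutions accumulated there. With about 1,050 characters, some relationships among close species may also remain unresolved.

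The tree should thus show the subgenus twice, as two sister clades, one for each NRPA2 copy. Every species from which both copies are recovered will appear in both clades, the species relationships within them will broadly mirror each other, and the node joining them will mark the duplication.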